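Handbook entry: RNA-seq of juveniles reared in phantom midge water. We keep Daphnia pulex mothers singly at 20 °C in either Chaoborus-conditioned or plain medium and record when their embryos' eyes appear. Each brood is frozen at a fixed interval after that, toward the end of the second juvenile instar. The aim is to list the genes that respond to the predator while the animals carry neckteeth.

A direct comparison can report molt genes as predator responses. Equally aged broods can occupy different molt sub-stages, which may shape expression more than cue does. If exposed broods lag, genes rising before the molt look repressed, however many replicates you add.

1. Freeze similarly sized broods separately, with spares, because pooling hides phase and matching costs samples.
2. Sequence each brood and read kkv and nvd1, since both climb from postmolt to premolt.
3. Overlay both on a principal component plot of about 500 highly variable genes. Define sub-stages there, because timing depends on clone and temperature.
4. Tabulate treatment by sub-stage to expose imbalance. Compare only where both treatments are replicated, and report exclusions. If nothing splits, exclude nothing.
5. Score remaining phase variation as the first principal component of the markers' variance-stabilized counts. Test `~ phase + treatment` against `~ phase` by likelihood ratio.
6. Confirm that scores overlap between treatments, since the effects are otherwise inseparable.

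The evidence comes from one clone, so let your own plot decide.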